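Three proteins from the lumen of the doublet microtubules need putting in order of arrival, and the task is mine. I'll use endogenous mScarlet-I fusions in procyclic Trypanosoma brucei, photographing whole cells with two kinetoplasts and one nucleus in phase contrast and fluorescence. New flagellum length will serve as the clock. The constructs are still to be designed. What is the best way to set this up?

Most people would worry about confusing the two flagella, but these are intact procyclic cells, in which the new one is reliably posterior.

The harder matter is that I'm ranking events after tampering with each participant. If marking a component can release it from a delay, and does so for some components more than others, the order observed is partly an order of my own making.

The choice of terminus is where that could creep in. Trypanosomes regulate expression mostly after transcription, often through the 3′ untranslated region (UTR), and an ordinary C-terminal cassette substitutes a different one. The added protein could also obstruct an interaction that defers loading. My last arrival might then appear to tie for first, with nothing odd about its location to warn me.

C-terminal tagging is known to spoil the old-flagellum bias of two late proteins from one complex, although neither explanation is established. So I can't rank a protein as early merely because that fusion labels both flagella evenly.

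I'll make six lines, tagging each protein at each end with mScarlet-I, recording which UTR is replaced and preserving the 3′ UTR in the N-terminal lines. After subtracting background, I'll divide new by old intensity per unit length and plot each construct against my clock, disregarding very faint signals. Proteins whose two curves agree can be ranked. Any that favours the old flagellum only when tagged N-terminally stays provisionally late, pending antibody staining of wild-type cells.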